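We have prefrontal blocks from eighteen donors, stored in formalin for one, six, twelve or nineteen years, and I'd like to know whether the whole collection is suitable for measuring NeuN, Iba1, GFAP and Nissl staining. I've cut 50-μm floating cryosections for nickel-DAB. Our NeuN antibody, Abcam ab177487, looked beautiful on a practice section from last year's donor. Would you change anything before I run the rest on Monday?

Yes, test a nineteen-year block first. Rabbit ab177487 can succeed at one year yet miss almost every neuron from five onward, making useful tissue seem worthless. Run mouse ab104224 beside it at 1:5,000, with an anti-mouse secondary, since it can stain twenty-year cortex. Both are monoclonal, so choose whichever actually labels neurons at both ends of your range. Even then, expect NeuN, Iba1 and Nissl to weaken with storage, while GFAP may increase. Not every laboratory sees the same pattern, so graph each stain against fixation time before pooling donors.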